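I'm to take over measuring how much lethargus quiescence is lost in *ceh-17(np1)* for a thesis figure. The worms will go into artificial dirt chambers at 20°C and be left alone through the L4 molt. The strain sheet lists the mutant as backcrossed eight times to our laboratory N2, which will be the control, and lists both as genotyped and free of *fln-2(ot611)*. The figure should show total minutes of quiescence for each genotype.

Each total will come from adding up the intervals in which one worm barely moves, so it will reflect that animal's whole genotype. This causes trouble with the IB16 stock, where the background makes up for the quiescence lost through *np1* and the total can look normal. If I had that stock, I would need to outcross before interpreting it.

Our mutant, though, is already backcrossed to the very N2 I'll be using, and neither has *ot611*. The usual comparison is the right one, and further crosses would only delay the figure.

I'll stage both strains together and spread them across chambers and days. I'll collect a frame every 2 seconds, mark movement below 1% of body size as quiescence, and sum it over lethargus for each animal. The figure can show individual worms, with the difference in means and its confidence interval. I expect the mutant to come out lower.

I'll book the microscope and compare the totals as requested.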